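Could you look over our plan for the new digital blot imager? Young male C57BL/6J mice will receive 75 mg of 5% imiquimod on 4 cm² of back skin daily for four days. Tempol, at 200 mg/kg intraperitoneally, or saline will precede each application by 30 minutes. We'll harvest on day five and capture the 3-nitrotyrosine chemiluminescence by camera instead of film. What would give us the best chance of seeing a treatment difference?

Move the harvest to about 30 minutes after an injection. Tempol brings the skin's 3-nitrotyrosine signal down that quickly, but by 24 hours it is back at the diseased level, although daily treatment lessens macrophage influx and discomfort behaviors. No camera can recover a difference that has already left the tissue.

Put the saline mice on the same clock, including time since their last cream. Space the injections so that every animal has an equal wait, and snap-freeze each sample at once. Then image both groups together and compare whole-lane intensity divided by GAPDH.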